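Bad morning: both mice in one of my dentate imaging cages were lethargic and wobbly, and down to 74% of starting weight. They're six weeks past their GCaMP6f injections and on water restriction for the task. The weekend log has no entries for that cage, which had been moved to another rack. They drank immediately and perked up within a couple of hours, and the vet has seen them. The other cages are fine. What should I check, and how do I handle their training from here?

This is almost certainly dehydration from missed weekend watering, given the rack move, blank log and quick recovery. Confirm with whoever was on duty, and check whether the restriction card moved with the cage and whether food was available. Their weights should have been stable until Friday.

Stop restriction, training and imaging for both. Follow the vet's rehydration plan, normally free water and moist food, with warmed subcutaneous fluids if needed. Check weight, eating, skin tenting and gait twice daily at first, and look over the implants. Most of the weight should return within a few days. Call the vet again if it doesn't, or if wobbliness returns, as that would suggest kidney injury or another illness.

Allow at least a week of stable weight and get the vet's approval before restarting. Take a fresh baseline, restrict gradually to about 85 to 90%, and begin with short, easy sessions. Flag the interruption in your data and compare performance and imaging with earlier sessions.

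Report it promptly to your PI and animal care committee, since 74% is below most protocols' limit and you may need approval to continue with these two. To prevent a repeat, have weekend staff sign against a list of every restricted cage and its location, so that a missing cage gets noticed.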